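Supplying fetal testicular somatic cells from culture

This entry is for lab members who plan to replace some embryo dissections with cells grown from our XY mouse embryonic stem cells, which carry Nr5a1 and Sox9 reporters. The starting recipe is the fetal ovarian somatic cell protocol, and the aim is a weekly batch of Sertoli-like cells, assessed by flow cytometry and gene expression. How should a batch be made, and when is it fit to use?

The essential change is IWR1 on day 4. Left on the ovarian recipe, XY cells develop a female-like identity and supply almost no Sertoli-like cells.

1. Aggregate epiblast-like cells on day 0 and follow the ovarian protocol until day 4. Keep CHIR99021 at 14 μM for the first two days, because the cells need WNT activation then to turn on Nr5a1.
2. Use KnockOut Serum Replacement at 10% or 15%. Either is acceptable, as the preference for 10% is no more than an informal impression.
3. On day 4, add 20 μM IWR1 with 20 ng/mL BMP4 and 2 ng/mL FGF9. This WNT inhibitor shifts the cells toward male, whereas raising FGF9 to 100 ng/mL achieves nothing notable. Order IWR1 specifically, because other WNT inhibitors are unproven for this purpose.
4. Include vehicle-treated aggregates in your first run, so that you have a baseline for the shift.
5. On day 8, count Nr5a1-high, Sox9-high cells and measure Amh and Foxl2 in Nr5a1-positive cells. The count and Amh should rise, and Foxl2 should fall, relative to vehicle. Do not skip the expression measurements, because a related Pax8-positive lineage can inflate the count.
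6. Sort PDGFRα-negative cells that are high for both reporters, because treated cultures still contain other cell types.
7. Match the cells to the job. They can rebuild the seminiferous epithelium in cultured neonatal testes depleted of Sertoli cells and support germ cells to the haploid stage. That function is confirmed in a single reporter line, so test engraftment before depending on another. The cells have not yet yielded testicular organoids, so keep dissected tissue for that work.

If a batch shows no male shift, hold it back and check Nr5a1 induction and the inhibitor dose. If it passes step 5, release the sorted cells and use this recipe routinely.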